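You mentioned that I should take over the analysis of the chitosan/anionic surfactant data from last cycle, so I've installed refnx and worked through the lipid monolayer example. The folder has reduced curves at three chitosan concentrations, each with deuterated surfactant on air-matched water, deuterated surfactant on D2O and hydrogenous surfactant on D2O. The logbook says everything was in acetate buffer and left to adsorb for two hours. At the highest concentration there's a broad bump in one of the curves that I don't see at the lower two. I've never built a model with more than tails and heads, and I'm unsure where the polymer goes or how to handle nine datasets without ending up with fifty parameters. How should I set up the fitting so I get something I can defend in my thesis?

Put the chitosan in the headgroup layer and in one hydrated slab beneath it, and co-refine the three contrasts at each concentration, starting with the lowest. First fit deuterated surfactant on air-matched water alone to get the surfactant excess.

Fix molecular volumes, scattering lengths and head thickness, and use one roughness of about 3 to 4 Å. Constrain heads and tails to equal numbers, as in the lipid example. That leaves about five parameters per concentration: area per molecule, tail thickness, chitosan fraction among the heads, and the polymer slab's thickness and fraction. Share the same Parameter objects across contrasts in a GlobalObjective, with separate backgrounds and the scale fixed by calibration. Chitosan exchanges protons, so calculate its scattering length density for each solvent.

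Try that model on the highest concentration before adding anything. A bump with hydrogenous surfactant on D2O suggests buried surfactant, particularly if the excess exceeds a monolayer, so add a partial bilayer. If it appears only with deuterated surfactant on D2O, try a thicker or second polymer slab. Two hours may not be equilibrium, so compare any repeat runs. If one contrast still won't fit, deuteration may have changed how much collects underneath. Let the bilayer and any polymer beneath it vary in volume fraction by contrast, including zero, and keep that freedom only if it clearly improves the fit.

Fit by differential evolution, then run MCMC for uncertainties and correlations. In the thesis, show the simpler model failing wherever you add a layer, and quote adsorbed amounts, which are better determined than thickness or fraction separately.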